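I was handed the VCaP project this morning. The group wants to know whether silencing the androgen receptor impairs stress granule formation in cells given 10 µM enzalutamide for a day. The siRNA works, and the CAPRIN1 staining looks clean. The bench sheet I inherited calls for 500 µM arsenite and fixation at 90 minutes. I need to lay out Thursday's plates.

These cells get enzalutamide, so they should form granules at around 20 µM arsenite, which alone induces none. That is where I must compare them. Knockdown only delays assembly, and either exceeding roughly 100 µM or waiting 90 minutes would conceal it. Since the numbers may differ in VCaP, I'll first expose control-siRNA cells to 0, 10, 20, 50 and 100 µM for an hour, keeping the lowest dose that gives clear granules only with enzalutamide. Then I'll fix both siRNA groups at 30 and 60 minutes for the gap, and at 75 for the catch-up.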